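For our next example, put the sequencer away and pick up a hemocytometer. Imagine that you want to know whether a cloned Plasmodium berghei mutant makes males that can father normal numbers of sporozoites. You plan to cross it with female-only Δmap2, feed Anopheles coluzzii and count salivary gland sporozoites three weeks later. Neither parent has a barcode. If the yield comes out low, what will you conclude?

Sporozoites from a cross descend from two parents, so either can limit your count. In barcoded pools crossed to Δnek4 males in Anopheles coluzzii, the Δmap2 barcode drops below its expected half of reads and varies widely in oocysts and sporozoites, while looking normal in blood. Whether your yields would suffer is an open question, but if they did, you could blame the wrong parent. So cross your mutant to female-only Δhap2 in parallel, and dissect both groups on the same day. If only the Δmap2 cross is poor, continue with Δhap2.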